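A two-marker surface sort is meant to purify glial progenitors, and in spinal cord it does. In embryonic rat dorsal forebrain it collects mostly neurons, which have the same surface profile, even while the sorter reports excellent purity.

Similarly, an antibody that detects only Sigma-1 receptor on denaturing blots can give an extra band on native blots, even from cells lacking the receptor. That band's source is unknown, but both errors come from trusting specificity outside the conditions that established it.

**Exercise**

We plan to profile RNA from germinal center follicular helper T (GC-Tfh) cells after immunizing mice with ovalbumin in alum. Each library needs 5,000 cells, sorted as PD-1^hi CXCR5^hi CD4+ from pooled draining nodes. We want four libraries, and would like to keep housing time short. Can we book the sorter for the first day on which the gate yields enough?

**Solution**

The schedule assumes that a marker rule keeps its meaning at every stage, although earlier populations may satisfy it too. The young response is our forebrain or native blot, and cells that precede GCs would be the unwanted signal. We could obtain four consistent libraries of the wrong stage. Unlike the extra band, these cells really contain the proteins being stained, so an antibody specificity control won't expose them.

In influenza-draining nodes, the high gate can be occupied before GCs form, by cells with intermediate Bcl6. Its Bcl6 is far higher once GCs mature. Findings vary among laboratories, and alum may set another pace, so run a pilot, perhaps on days 7, 10 and 14. Count GC B cells, look for GL7+ IgD-negative areas in sections, and compare Bcl6 intensity in fixed high and intermediate gates. Book a day when GCs are established and the high gate is clearly brighter, then calculate mouse numbers from that day's yield.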